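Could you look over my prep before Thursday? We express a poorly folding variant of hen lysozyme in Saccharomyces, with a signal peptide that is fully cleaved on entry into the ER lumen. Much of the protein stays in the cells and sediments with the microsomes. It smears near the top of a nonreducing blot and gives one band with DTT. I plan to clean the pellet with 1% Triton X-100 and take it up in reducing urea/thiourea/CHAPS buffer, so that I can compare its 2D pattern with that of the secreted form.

Your plan is reasonable as written. Detergent washing becomes a concern when disulfide-linked aggregates are embedded in the bilayer, since Triton can turn them into larger masses that resist IEF buffer. With its signal peptide removed, your lysozyme is a luminal protein without a membrane anchor, so that concern does not arise. Use the Triton to open the microsomes and clear away lipid and soluble contents. Spin down the aggregates, extract them for an hour at room temperature in your buffer with fresh DTT, and focus the clarified extract.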